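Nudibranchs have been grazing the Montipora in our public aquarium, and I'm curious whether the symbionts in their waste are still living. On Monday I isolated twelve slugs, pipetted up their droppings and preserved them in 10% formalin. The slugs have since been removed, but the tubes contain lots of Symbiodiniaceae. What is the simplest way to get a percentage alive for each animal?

Stain a dispersed aliquot from each tube for five minutes with trypan blue at 0.16% final concentration. The percentage alive at fixation is 100 × brown/(brown + blue). Reportedly, 10% formalin leaves this distinction readable in Symbiodiniaceae: cells it killed keep their golden-brown color, while earlier casualties become blue. You therefore should not need more slugs. Without dye, dead but undamaged cells would pass as living.

This is not widely verified, so confirm the color difference using fresh and heat-killed Montipora symbionts, both preserved and handled like the droppings.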